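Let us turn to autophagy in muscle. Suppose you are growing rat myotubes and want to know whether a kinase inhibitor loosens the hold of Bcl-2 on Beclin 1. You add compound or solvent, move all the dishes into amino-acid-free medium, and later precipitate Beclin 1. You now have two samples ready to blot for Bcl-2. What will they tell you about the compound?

They will tell you less than you hope, because starvation itself can separate these proteins. If your compound interrupts that process, the treated cells keep a complex that the controls have lost. You see a darker band and may decide that you have found a molecular glue. Nor can you assume that the partners will reunite in the tube. Differences created in cells can outlast lysis and precipitation.

So begin by following starvation alone over time, and choose a point where the change has finished. Then test fed and starved cells, each with solvent and compound, on at least three separate occasions. Divide Bcl-2 by recovered Beclin 1, call the fed solvent value 1, and subtract fed from starved for each treatment.

Total release gives about minus one. If the compound leaves the fed value alone and brings that difference near zero, it has prevented release. Whether your compound does so is something you must measure, and even then it may act well upstream of either protein.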